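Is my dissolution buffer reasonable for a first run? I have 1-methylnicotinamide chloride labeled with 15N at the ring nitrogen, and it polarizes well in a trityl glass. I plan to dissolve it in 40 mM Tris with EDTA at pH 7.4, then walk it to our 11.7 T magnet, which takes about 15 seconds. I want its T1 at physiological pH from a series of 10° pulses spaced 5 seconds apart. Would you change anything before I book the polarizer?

Keep your buffer and run the experiment as planned.

The compound that needs special handling is unmethylated ring-15N nicotinamide. Its exposed nitrogen loses polarization within seconds at low field in neutral solution, possibly through proton exchange. It should travel in ordinary water at pH 12–13, where it needs neither a protective additive nor a transfer magnet. Its lifetime goes on rising well beyond its pKa, while D2O is no cure at neutrality and makes things worse in base.

Your ring nitrogen carries a methyl group, so it has no free site to accept a proton. This compound survives a neutral transfer, and adding base would only take you away from the pH you want to study.

Fit the peak integrals to an exponential to obtain T1obs, then use 1/T1 = 1/T1obs + ln(cos α)/TR. With your settings, that subtracts about 0.0031 per second from the observed rate.

Experience with these compounds is limited and varies among labs, so use your first shot to confirm that a strong signal arrives.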